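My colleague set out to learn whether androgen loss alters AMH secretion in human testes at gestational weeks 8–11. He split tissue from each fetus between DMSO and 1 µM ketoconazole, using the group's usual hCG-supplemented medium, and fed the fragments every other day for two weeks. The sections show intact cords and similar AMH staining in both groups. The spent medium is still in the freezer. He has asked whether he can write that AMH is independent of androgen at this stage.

That conclusion is premature, because the treated fragments may never have lacked androgen. The main weakness is the hCG in both groups. Ketoconazole at this dose blocks synthesis only partly, and gonadotropin stimulation may cancel much of its effect.

He should first measure testosterone and androstenedione in the frozen medium by LC-MS/MS. The masking effect is sparsely documented and findings differ between groups, so his own samples are the best check. Unless they show clear suppression, I recommend repeating the work as follows.

1. Omit hCG and LH from the base medium. Use MEMα containing 10% fetal bovine serum, glutamine and pyruvate at 2 mM each, and insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin at 1× each. Controls should produce ample testosterone for the comparison, as even second-trimester tissue does.
2. Allocate fragments from every fetus to vehicle or 1 µM ketoconazole, both in 0.1% DMSO. Confine hCG, at 1 IU/mL, to a third group that tests responsiveness. Add a 1 µM flutamide group to check specificity through receptor blockade.
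3. Maintain 1 mm³ fragments in 40 µL hanging drops, collecting and replacing all medium every 48 hours. Combine each fragment's collections across the 14 days.
4. Measure both steroids, compute 100 × (1 − treated/same-fetus vehicle mean), and test with pairing by fetus. Tissue this young should lose very roughly two thirds of its testosterone output.
5. If the reduction is small, pilot other doses alongside cord histology, cleaved PARP and BrdU. Jumping to 10 µM risks damaging the cords.
6. Once deficiency is established, assay secreted AMH, inhibin B and INSL3. Their release can fall while staining looks normal.

For now, he can say only that AMH staining was similar under hCG stimulation, with androgen status still unknown.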